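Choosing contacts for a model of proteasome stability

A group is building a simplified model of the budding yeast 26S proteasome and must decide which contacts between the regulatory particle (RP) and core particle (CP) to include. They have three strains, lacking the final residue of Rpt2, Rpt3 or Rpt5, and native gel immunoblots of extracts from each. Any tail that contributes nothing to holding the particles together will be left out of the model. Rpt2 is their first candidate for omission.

The existing Rpt2 strain cannot justify that omission. Each of these tails docks through a three-residue HbYX motif, and removing the final residue does not reliably abolish its contribution. The difference shows when proteasomes meet Nas6, a chaperone that dissociates weakened particles while sparing normal ones. Losing one residue makes Rpt3 and Rpt5 mutants sensitive, but Rpt2 responds only after losing the entire motif. The shorter deletion would therefore lead the group to discard a real contact.

The decision should be made as follows.

1. Delete all three motif residues, in a separate strain for each tail. Each mutant is viable and retains enough 26S for analysis.
2. Prepare mutant and wild-type extracts with 1 mM ATP and 5 mM magnesium chloride. ATPγS is unsuitable because it almost entirely hides the response.
3. Treat portions with 0, 0.1 and 1 µM Nas6. This challenge is needed because weakened particles can otherwise remain assembled. For faint responses, increase the dose toward 10 µM, which wild type withstands.
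4. Run native gels and immunoblot for RP and CP. Dissociation appears as a loss of doubly capped particles with a gain of free RP, relative to the same extract untreated. Peptidase overlays are insufficient because tail mutations can also impair gate opening.
5. Confirm that ATPγS preincubation prevents the change and that Rpn14 cannot substitute for Nas6. The Rpt3 and Rpt5 mutants serve as positive controls.
6. Check the conclusion in cells by overexpressing Nas6 and scoring growth at high temperature.

Retain every tail whose deletion confers sensitivity, expecting a smaller effect for Rpt2. That ranking comes from qualitative gels supported by growth assays, so assigning Rpt2 a binding energy would require a separate affinity measurement. Even resistance in a full deletion would not prove that docking is normal.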